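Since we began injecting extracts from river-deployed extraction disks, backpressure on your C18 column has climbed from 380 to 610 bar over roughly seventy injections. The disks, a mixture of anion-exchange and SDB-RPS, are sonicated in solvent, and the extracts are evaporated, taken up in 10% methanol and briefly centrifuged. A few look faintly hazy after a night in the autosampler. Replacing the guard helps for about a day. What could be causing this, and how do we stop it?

Fine particles are most likely blocking the guard and column inlet frit. Sonication releases sorbent and trapped silt from the disks, and a brief spin will not remove the finest material. The overnight haze points to a second source: extracted organic matter that slowly precipitates in 10% methanol, especially in a cooled tray.

To locate the blockage, record the pressure at the same flow and solvent composition with everything connected, then without the column, then without the guard as well. To identify the source, process an unused disk of each type alongside a field disk, spin the extracts hard and chill the supernatants overnight. A pellet from the unused disks indicates shedding, while fresh haze in the field supernatant indicates precipitation.

Inspect the retrieved anion-exchange disks too. Empore-type ones deployed bare in fast water can start to deteriorate after about a week, so they may shed even if unused ones do not. If yours are fragile, limit bare exposures to one to four days, or cover them with a 0.2 µm polyethersulfone membrane and use sampling rates for that assembly.

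For the next batch, replace sonication with soaking and elution on a manifold, or gentle shaking. Dissolve the evaporated residue in methanol before adding water, finishing at 20–30% methanol if your early peaks tolerate it. Hold the extracts overnight at autosampler temperature, centrifuge cold at about 15,000 g for ten minutes, and pass the supernatant through a 0.2 µm regenerated cellulose or hydrophilic PTFE filter. Chilling first matters because otherwise the haze can form after filtration. Check recovery through the revised procedure with a spiked extract, and fit a 0.2 µm inline filter ahead of the guard.

To recover the column, remove the guard, disconnect the detector and flush to waste at reduced flow. Use about twenty column volumes each of buffer-free 10% methanol, acetonitrile and isopropanol, watching the pressure with the last, as it is viscous. Backflush only if the care sheet for your column permits it. If pressure stays high or peaks split, replace the column once the extracts are clean.

Should pressure still climb with filtered extracts, dissolved material is probably accumulating on the packing. Inject less, extend the strong solvent wash after each gradient and, if necessary, add a cartridge clean-up.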